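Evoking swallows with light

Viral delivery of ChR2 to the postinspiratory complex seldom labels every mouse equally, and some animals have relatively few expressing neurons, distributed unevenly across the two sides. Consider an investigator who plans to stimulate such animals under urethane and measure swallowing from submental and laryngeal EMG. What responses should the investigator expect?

Some of these mice may produce bursts in both muscle groups that only resemble swallows, probably because light recruits too few neurons or mostly those on one side. Counting them inflates swallow probability. A swallow peaks in the submental muscles first and has a stable duration, whereas the lookalike peaks in the laryngeal muscles first and lengthens with the stimulus. The investigator should therefore vary pulses from 40 to 200 ms and measure peak order and duration. Reversed responses that scale with the pulse are excluded from the count and reported separately as ambiguous.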